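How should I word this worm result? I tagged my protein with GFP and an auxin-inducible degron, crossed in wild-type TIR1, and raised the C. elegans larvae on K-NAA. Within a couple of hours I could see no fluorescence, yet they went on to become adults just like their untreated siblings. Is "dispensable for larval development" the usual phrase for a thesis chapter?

You need another experiment first. Worms that mature on K-NAA sometimes arrest on IAA, although the fluorescence disappears on both. Neither compound wins for every protein, and imaging cannot choose between them. Grow your strain and its TIR1-only parent separately on 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain medium, scoring through day four. Repeatable arrest with either auxin and healthy controls means the protein is needed. If depletion is verified and development, including the gonad, is normal with both, write "no requirement detected." Confirm an important negative with a null allele.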